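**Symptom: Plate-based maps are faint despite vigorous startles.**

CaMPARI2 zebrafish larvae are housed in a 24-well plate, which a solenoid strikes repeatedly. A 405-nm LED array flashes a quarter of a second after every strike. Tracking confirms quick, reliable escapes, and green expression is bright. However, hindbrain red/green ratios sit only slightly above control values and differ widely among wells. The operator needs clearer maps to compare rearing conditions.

**Likely cause:** The array fires too soon. CaMPARI2 often converts best well after a brief movement has finished, with light starting around 500-750 ms after the stimulus.

**Remedy:** Leave the power unchanged and move the flash to 750 ms after the strike, with a duration of 250 ms. End control flashes at the strike. This fix has uneven support across labs, so verify it on separate plates at 250, 500, 750 and 1,000 ms, using roughly ten larvae each. Retain the setting that gives strong, uniform enrichment in hindbrain regions specified in advance.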